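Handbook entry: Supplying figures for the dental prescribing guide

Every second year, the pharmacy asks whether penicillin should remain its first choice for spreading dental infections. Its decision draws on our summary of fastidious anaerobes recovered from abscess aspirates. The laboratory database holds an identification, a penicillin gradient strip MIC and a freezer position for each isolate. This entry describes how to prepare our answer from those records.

1. Hold back the database percentage. Strips tend to understate penicillin MICs in these organisms, so the drug may look more dependable than it is.
2. Run agar dilution on the isolates recorded as susceptible, either all or a random selection, plus those recorded as resistant. This step matters most, since overlooked resistance can only lie in the susceptible group. Keep one breakpoint for both methods so that the categories are comparable.
3. Give the pharmacy the agar dilution rate. After sampling, use p + (1 − p)q, where p is the share of all isolates that were strip-resistant and confirmed, and q is the share of retested susceptible isolates found resistant. The second term restores the missed cases.
4. Apply no fixed multiplier. As much as half the resistance may be missed, but the evidence is limited and genera appear to differ.
5. If retesting must wait, state that susceptible results are unconfirmed and resistance may be substantially more frequent. Otherwise, the pharmacy could mistake a low figure for support for penicillin.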